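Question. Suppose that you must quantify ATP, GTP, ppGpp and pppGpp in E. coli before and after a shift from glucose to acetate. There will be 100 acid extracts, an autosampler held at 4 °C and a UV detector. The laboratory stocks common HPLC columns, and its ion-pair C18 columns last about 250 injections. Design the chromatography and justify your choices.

Model answer. The quoted lifetime is a single figure applied to chemically different analytes. As a surface becomes contaminated, compounds attracted to the contaminant deteriorate first, so each has its own useful column life.

For ppGpp on ion-pair C18, that can be only 30–50 injections. Divalent metals probably collect and bind its phosphate groups, dividing the peak into sharp and flat components. Counting only the former underestimates ppGpp by an unknown amount, even when ATP and GTP look acceptable.

I would measure ATP and GTP on a C18 column that tolerates pH 8, routinely flushed with 50 mM EDTA, pH 8.0. A reasonable starting schedule is 20–30 mL every 20–25 injections, between rinses of 5% acetonitrile, followed by ion-pair reloading. A ppGpp standard every ten injections would test that schedule.

Maintenance may still leave basal ppGpp and pppGpp undetectable. Unless extracts spiked at expected levels pass, both need a separate strong anion-exchange run in 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, read at 252 nm. For the pre-shift samples, I would harvest about five OD600 units.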